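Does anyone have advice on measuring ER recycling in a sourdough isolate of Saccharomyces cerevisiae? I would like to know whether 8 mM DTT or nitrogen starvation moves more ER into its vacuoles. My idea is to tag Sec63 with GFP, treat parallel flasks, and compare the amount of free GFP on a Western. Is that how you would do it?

Try ranking the treatments by microscopy of vacuolar delivery first. Releasing GFP takes vacuolar proteases, and 8 mM DTT blocks their activity in budding yeast, so your Western would undercount ER that has arrived. Counting autophagosomes also underestimates the DTT response, because DTT sends ER whorls straight into the vacuole in this species.

Mark the vacuoles, then image and blot the same cultures at matched times. A weaker DTT band with undiminished vacuolar fluorescence points to impaired proteolysis. Put first whichever treatment moves the larger share of Sec63-GFP into vacuoles.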